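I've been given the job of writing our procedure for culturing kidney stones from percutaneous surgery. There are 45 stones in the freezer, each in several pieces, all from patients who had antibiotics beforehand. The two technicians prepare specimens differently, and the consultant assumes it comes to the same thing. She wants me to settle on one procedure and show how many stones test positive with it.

For stones teeming with bacteria she is probably right. My concern is those that would give only a handful of colonies. With 10 µL taken from 1 mL, the smallest count I can see is 100 CFU/mL, and leaving cells buried in coarse pieces could erase that result altogether. I expect one brief bead beating to do best, because the extra release seems to exceed the damage. A short hand grind might overlook something like a quarter of the positives, but that estimate has little behind it, so I'll test it here.

1. I'll use spare material to find the shortest run that gives a slurry, starting from 15 seconds at about 8,000 rpm.
2. I'll weigh two matching portions of each stone and toss a coin to allocate them. Otherwise, the heavier portion could win just by holding more organisms.
3. Each gets 1 mL of sterile phosphate-buffered saline with 30% glycerol. One is beaten once in a reinforced tube with metal beads, and the other is ground by hand for a fixed, recorded time. Blanks go through both routes.
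4. I'll plate 10 µL each on blood and MacConkey agar and incubate at 37°C in 5% carbon dioxide for 48–72 hours.
5. I'll identify even lone colonies, calculate CFU/mL as colonies times 100, and compare unexpected positives with the blanks and urine records.
6. I'll count stones positive only by beating, b, and only by grinding, c. The gain is (b − c)/45, tested by exact McNemar. If c is zero, the two-sided P value is 2 × 0.5^b, so six such stones would reach significance.

Overall agreement would conceal misses that all fall one way, so I won't rely on it. I should also tell her that longer grinding might close some of the gap, that anaerobes and some fastidious organisms will escape both routes, and that the clinical meaning of extra detections is unknown.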